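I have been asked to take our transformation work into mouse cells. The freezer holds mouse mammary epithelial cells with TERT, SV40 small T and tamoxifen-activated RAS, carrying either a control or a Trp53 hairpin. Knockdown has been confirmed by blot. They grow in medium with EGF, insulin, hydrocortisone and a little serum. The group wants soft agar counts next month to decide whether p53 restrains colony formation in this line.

A quick run in growth medium could wrongly dismiss p53. In comparable human cells, constant EGF, insulin and hydrocortisone can let controls form so many colonies that knockdown adds little. I might then mistake an effect of the medium for a species difference. I need a short period with RAS active and those supplements absent.

First, I will expand both lines in complete medium without inducer and wash them in supplement-free medium.

On day 0, I will plate in 0.35% agar over a 0.6% base. Both layers and the overlay get inducer, and none gets EGF, insulin or hydrocortisone. I must watch the base especially, since making it with growth medium would feed the cells from below. The wells stay unsupplemented through days 1 and 2.

On day 3, I will feed with inducer and all three supplements at their usual concentrations. The cells will see roughly feed concentration × feed volume ÷ total well volume, so volumes must match across wells. I will then give complete medium with fresh inducer every two to three days and count at about three weeks.

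The three-day gap rests on one human cell system and may not transfer to mouse. My pilot will therefore include both hairpins under continuous and delayed supplementation, plus uninduced wells. In adherent dishes, I will confirm RAS induction without supplements and compare survival after withdrawal. I should also check that the controls have a working p53 response, because otherwise withdrawal is unlikely to help.

I will keep whichever schedule gives sparse controls and plentiful knockdown colonies, even if that is ordinary feeding. If controls stay high, I will look at our serum first and then try a longer gap. If neither line grows, I will check viability and shorten it. Any difference that needs the gap gets reported as p53-dependent colony formation after transient deprivation, since it may partly reflect stress tolerance.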